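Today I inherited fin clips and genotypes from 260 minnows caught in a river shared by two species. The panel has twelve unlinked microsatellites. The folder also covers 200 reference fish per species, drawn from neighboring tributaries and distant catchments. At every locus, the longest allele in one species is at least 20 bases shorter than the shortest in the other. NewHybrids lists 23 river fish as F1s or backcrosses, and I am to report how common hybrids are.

Can twelve loci carry this conclusion? Small microsatellite panels invent hybrids when the species share allele lengths, often through repeated mutation, so that an unlucky pure fish resembles a cross. Here the size ranges are separate at every locus, in large reference samples from both near and far. The loci are demonstrably diagnostic, and the sharing that produces those false calls is absent. I can read ancestry directly and use the assignments in the normal way.

First, I will make the usual check of the traces for stutter, failed amplification and mixed samples.

Second, I will label each allele A or B by its size range. For a complete genotype, the hybrid index is the number of B alleles divided by 24. Interspecific heterozygosity is the number of loci with one allele of each kind divided by 12.

Third, I will set those values beside the assigned classes. Pure fish have alleles of only one kind. F1s have one of each at all twelve loci. First backcrosses are mixed at about half their loci and match one parent at the rest. A fish with both AA and BB loci needs mixed ancestry on both sides, as in an F2.

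Fourth, I will calculate the frequency. If all 23 have clean traces, it is 23/260, or about 9%, which I will give with a binomial confidence interval and the count in each class.

Finally, I will state the panel's reach. A first backcross looks pure with probability (1/2)^12, or about one in 4,000. A second backcross does so with probability (3/4)^12, or about 3%, and more remote ancestry is missed more often.

The report will describe these fish as hybrids and the figure as the frequency of recent hybrids. The existing panel is enough for that question.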